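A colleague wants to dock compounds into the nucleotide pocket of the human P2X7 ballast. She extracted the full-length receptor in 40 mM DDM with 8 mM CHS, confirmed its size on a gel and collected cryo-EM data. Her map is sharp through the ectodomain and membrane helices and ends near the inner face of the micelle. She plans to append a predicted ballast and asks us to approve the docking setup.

Docking should wait for a map that shows the pocket. Her extraction used a rodent level of cholesteryl hemisuccinate (CHS), and the human receptor needs more. A shortage can erase the cytoplasmic density while leaving everything else convincing, so the sharp ectodomain does not validate the sample. She should extract fresh membranes in 40 mM DDM with about 17 mM CHS, a working level that has not been optimized. She can then check by 3D classification whether more particles show the ballast, and build her docking model from that class.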